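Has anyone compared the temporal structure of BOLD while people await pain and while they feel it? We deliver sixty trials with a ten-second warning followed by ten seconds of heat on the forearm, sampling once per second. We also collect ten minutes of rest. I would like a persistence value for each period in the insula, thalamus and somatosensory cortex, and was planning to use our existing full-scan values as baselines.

Your periods contain only ten samples each, so you will have to concatenate them across trials. That usually produces a higher scaling exponent than the unbroken task scan, approaching that of rest cut up likewise. Against your existing baselines, this shift could pass for an effect of pain.

Make three 600-point series per region: warning periods in order, heat periods in order, and shuffled ten-second chunks of rest. Centre each and sum it cumulatively. Within windows of length s, subtract a quadratic fit, and call the root-mean-square remainder F(s). After averaging F(s) over sessions, regress log F on log s across a short-scale range that is linear for all three. The slope is the detrended fluctuation exponent.

Contrast those three series within each region, without pooling regions. Scrambling single samples should bring the slope to around 0.5.

Evidence for the upward shift is limited, and areas strongly driven by heat may not show it. Use your full-scan values to check, refitting them over the same scales. These exponents cannot establish long-range memory within ten seconds.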